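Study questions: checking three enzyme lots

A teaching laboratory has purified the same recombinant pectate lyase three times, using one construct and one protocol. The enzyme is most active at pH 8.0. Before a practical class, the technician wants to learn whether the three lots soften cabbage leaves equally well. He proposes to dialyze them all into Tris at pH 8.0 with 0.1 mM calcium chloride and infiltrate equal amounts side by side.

**1. When does a single buffer make a maceration comparison misleading, and does that apply here?**

It misleads when the candidates respond differently to pH. An acid-preferring lyase in alkaline buffer can look feeble even though it would macerate well under suitable conditions. Such candidates need their profiles measured and their buffers chosen individually. These lots, however, contain the same protein, so they share one pH profile, and the proposed buffer is already at its optimum. The technician should use one buffer as planned.

**2. How should he carry out the comparison?**

He dialyzes the lots in separate bags against the Tris and calcium solution, saving the final dialysate. He spins out any precipitate and measures the remaining protein. To check activity, he adds 10 µL of each lot to 190 µL of 50 mM Tris at pH 8.0 containing 0.2% polygalacturonate and 0.1 mM calcium chloride, and reads 235 nm against a blank. The absorbance gained per minute, divided by the product of 4.6 and the light path in centimeters, is the rate in µmol/mL/min.

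He then adjusts every lot to 0.5 mg/mL and infiltrates all three into each of several leaves. Each leaf also receives dialysate, which serves as the buffer control for all lots, and inactivated enzyme, which tests whether damage depends on catalysis. If the dialysate harms the leaf, he lowers the buffer strength. He inspects the patches at roughly five hours and once a day for up to a week, with separate scores for softening and dry necrosis.

**3. How should he interpret the scores?**

He can compare them directly after allowing for the controls. If every enzyme patch collapses completely, he should dilute and repeat. A lot that consistently softens less is a weaker preparation, and he should reassay it before throwing it away. His record should give the result as a comparison at pH 8.0.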